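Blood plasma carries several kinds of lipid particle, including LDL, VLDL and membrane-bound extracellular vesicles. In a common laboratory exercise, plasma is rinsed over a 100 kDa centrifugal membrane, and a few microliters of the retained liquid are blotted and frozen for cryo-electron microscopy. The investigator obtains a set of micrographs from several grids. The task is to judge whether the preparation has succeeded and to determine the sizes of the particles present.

A micrograph forms as electrons cross the entire ice film, superimposing everything within a depth of 50–200 nm. The number of molecules overlapping a particle is approximately their concentration multiplied by its footprint and the ice thickness. For undiluted plasma in 100 nm ice, that means about fourteen albumins per LDL.

Rinsing on a 100 kDa membrane does not eliminate this overlap. Albumin passes incompletely, and immunoglobulins and fibrinogen are retained. Consequently, the scarcer but larger VLDL is discernible while LDL blends into the background. Sizing every visible particle gives a distribution shifted upward. The following procedure allows for this.

1. **Prepare for the particle of interest.** Ultrafiltration is adequate for VLDL detection. A 35 nm size exclusion column gives a clean view of VLDL and vesicles at the cost of depleting LDL and HDL. LDL sizing calls for NMR or a separately piloted isolation, such as density ultracentrifugation.
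2. **Take trial images.** Bilayers should be resolved. Suitable conditions are aligned direct-detector movies, 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². Trial counts set frequency thresholds and the number of images.
3. **Judge grids appropriately.** Successful ultrafiltered specimens show filled 30–80 nm spheres without bilayers in thin, grainy, vitreous ice. Candidates of 18–25 nm remain putative LDL, and vesicles around 50 nm are infrequent. The absence of either does not indicate failure.
4. **Automate the visible classes.** Train vesicle segmentation on bilayers, including liposomes, since whole-particle training overlooks uncommon large vesicles. Obtain diameters with a Hough circle transform.
5. **Validate.** Score predictions against hand annotations for every preparation. Assess masking by adding the same quantity of purified LDL to buffer and to the specimen.

Adhesion to carbon means that counts do not give plasma concentrations, and vesicles larger than 200 nm may be flattened. The masking has been described only qualitatively, under one imaging setup, so its extent should be checked locally. It does not affect purified lipoprotein mixtures.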